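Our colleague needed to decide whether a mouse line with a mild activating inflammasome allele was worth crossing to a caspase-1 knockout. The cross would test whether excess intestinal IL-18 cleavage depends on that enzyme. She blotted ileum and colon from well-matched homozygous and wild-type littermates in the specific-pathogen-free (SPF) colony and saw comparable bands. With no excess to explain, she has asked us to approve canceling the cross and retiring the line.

Retirement would be premature, because ordinary gut flora can elicit enough IL-18 to cover the excess she was seeking. Matching littermates leaves that cover intact. She should rederive the line and blot both genotypes germ-free, next to matched SPF animals. Removing microbes should nearly empty the wild-type lanes, while mutants may retain cleaved IL-18. Experience with this is limited, so she must confirm that drop and test whether the genotype difference grows. If a stronger mutant 18 kDa band emerges, the cross is worthwhile and should also be assessed germ-free.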